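A system that keeps turning over can erase an event before anyone measures it.

When some oily drug formulations are digested in a flask, the drug in the watery phase plunges within minutes and then partly recovers. Early digestion products may briefly overwhelm the medium. An endpoint sample hides much of the dip.

Small clots injected into a rat's brain circulation block vessels, yet can disappear within a day by an undetermined route. Next-day sections then show no clots, although delivery succeeded. The mechanisms differ, but both measurements skip the eventful period.

**Exercise**

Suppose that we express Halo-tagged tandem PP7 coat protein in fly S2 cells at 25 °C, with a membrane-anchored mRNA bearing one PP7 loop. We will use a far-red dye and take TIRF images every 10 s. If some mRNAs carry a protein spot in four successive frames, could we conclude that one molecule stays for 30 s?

**Solution**

The claim spans three unobserved gaps, and a state that is lost and restored within a gap looks unbroken. An empty loop would be hidden like the drug's dip, while a brief visitor would be missed like the clot. Several short visits could thus be reported as one long one.

In human U2OS cells, this protein averages just 3.6 s per visit despite nanomolar affinity, and loops are repeatedly reoccupied. The cause is unknown, so similar exchange in fly cells is only a suspicion. Test it with about 1 nM ligand and 100 ms exposures every 0.3 s, bridging gaps minimally. Exchange should appear as on and off periods on a visible RNA, with on-times that are insensitive to laser power and shorter on a weakened loop.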